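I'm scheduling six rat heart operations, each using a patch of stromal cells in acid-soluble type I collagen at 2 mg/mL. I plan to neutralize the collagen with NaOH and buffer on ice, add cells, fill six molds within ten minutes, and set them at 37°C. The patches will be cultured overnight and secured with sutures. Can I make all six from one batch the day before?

You are correcting the pH of a self-assembling material before it reaches its final position, so the question is whether it will set too early. That matters with PuraMatrix, where base produces aggregates and increases cell death. Dispersing those aggregates gives a coat that slips off the heart, probably because assembly needed to finish there.

Such a failure requires assembly to get ahead of placement. Ice-cold collagen, however, remains liquid over the few minutes you need, even at neutral pH. It forms its network on warming, undisturbed in the mold, and you will transfer that network whole.

So yes, make one batch the day before. Neutralize to about pH 7.4 on ice, mix in the cells, cast all six, and allow 30–60 minutes at 37°C before adding medium.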